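Intestinal physiologists might naturally assume that scraping and freezing the gut lining preserves it best, since it is so quick. Yet the transporter LAT4 can emerge too degraded to blot, probably because scraping mixes ruptured cells with digestive enzymes. Washing the tissue and releasing intact villi first is slower, but yields usable protein.

Breaking cells, in other words, can give enzymes an opportunity, and their handiwork is then recorded as if it belonged to the living tissue.

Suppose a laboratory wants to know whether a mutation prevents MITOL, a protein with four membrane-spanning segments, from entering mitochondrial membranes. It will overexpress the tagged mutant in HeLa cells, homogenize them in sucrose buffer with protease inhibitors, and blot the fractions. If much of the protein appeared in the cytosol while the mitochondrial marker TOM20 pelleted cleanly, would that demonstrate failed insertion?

Homogenizing, like scraping, leaves a target among working enzymes. Here the suspect is p97, which uses ATP to tug proteins out of membranes and probably continues after lysis. Even normal tagged MITOL can appear substantially in the cytosolic fraction while TOM20 stays put. A mutant that inserted perfectly could thus be declared defective.

The remedies differ, because an enzyme inside the cells cannot be rinsed off beforehand. Instead, put the p97 inhibitor NMS-873 in the lysis buffer, starting at 10 µM. Working quickly on ice, remove nuclei and collect pellets at 3,000 × g and 100,000 × g. This produces usable fractions, although nobody has isolated the inhibitor's contribution. Process mutant and normal MITOL with and without it, comparing the final supernatant's share of the total. Claim a targeting defect only if the mutant remains more soluble and also looks dispersed in intact cells.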